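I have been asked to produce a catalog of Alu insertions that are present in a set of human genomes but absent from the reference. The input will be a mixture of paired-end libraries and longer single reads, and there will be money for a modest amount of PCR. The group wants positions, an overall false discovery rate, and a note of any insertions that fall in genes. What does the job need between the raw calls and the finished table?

False Alu calls in human data collect around particular features of the reference. Candidates close to 7SL RNA annotations are often false, and read pairs on the flanks of reference Alus imitate new insertions. My grounds for the first are PCRs of gene-interrupting calls that lacked a matched comparison. For the second they are examined alignments, not error tallies. Both are worth acting on.

My first instinct, a small pad around Alus and a random PCR check, therefore won't do. The pad is too narrow for pairs, it skips 7SL because RepeatMasker calls that srpRNA, and random picks can easily pass over a rare class. Perhaps 7SL reads match the Alu consensus, or perhaps multicopy loci attract mismapped and chimeric reads more generally. Excluding the neighbourhood removes those calls either way.

I'll handle the two kinds of evidence separately. For pairs, I'll look up each library's fragment length and mask that distance around annotated Alus. A call will need two or more fragments at each of its 5′ and 3′ breakpoints, counted over all samples together. For long split reads, a single fragment through either breakpoint will suffice, with no Alu mask, because the read shows the junction itself. Filtered like this, each type gives an overall false discovery rate under about 3% in human data.

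Next I'll merge calls within 100 bp, letting split reads set the position, and remove everything within 200 bp of 7SL. Most of the catalog will survive that last cut, although I can't say how many real insertions the masks cost.

These settings come from Illumina and 454 data aligned with Mosaik to NCBI36. If our pipeline differs, or false calls persist, I'll graph unmasked call density by distance from 7SL and Alu for each evidence type, PCR a few calls from any peak, and mask its width if they are false.

I'll order primers in two batches, a random one for the overall rate and a separate one for the insertions that interrupt genes.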